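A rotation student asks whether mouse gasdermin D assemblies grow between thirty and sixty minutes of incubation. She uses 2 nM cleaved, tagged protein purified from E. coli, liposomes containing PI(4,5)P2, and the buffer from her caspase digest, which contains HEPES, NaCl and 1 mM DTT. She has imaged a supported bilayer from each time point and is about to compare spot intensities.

**What should she change first?** She should leave out DTT, without substituting TCEP or 2-mercaptoethanol. At 1 mM, each can keep nanomolar gasdermin D from staying on membranes.

**What should she measure before size?** She should count spots per area, because intensities describe only protein that stayed. Results vary among labs, so she should verify the loss with and without DTT.

**Don't the cysteines need protection?** They may already be S-acylated, even from E. coli. She should first block free thiols and test whether hydroxylamine exposes new ones.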